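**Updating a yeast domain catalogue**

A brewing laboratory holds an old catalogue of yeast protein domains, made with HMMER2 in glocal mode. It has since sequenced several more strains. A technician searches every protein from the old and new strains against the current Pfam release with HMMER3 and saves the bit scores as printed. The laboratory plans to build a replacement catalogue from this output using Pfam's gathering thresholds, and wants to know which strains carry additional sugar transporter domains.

The plan is sound. Extra calibration becomes necessary when alignments are rescored on fold-critical residues, particularly when HMMER2 glocal and HMMER3 local results are then combined. In that setting, HMMER3's reported wrong-superfamily hits tend to look more significant, and it needs a much stricter cutoff.

Here, all the scores entering the catalogue are unmodified HMMER3 scores. The earlier program contributes none. Pfam's curators set gathering thresholds for exactly this kind of output, so the standard procedure applies.

1. Confirm that the search finished for every strain, and that its reporting limits did not hide hits that would meet the gathering thresholds.
2. Read the two values on each model's GA line. The first applies to the whole-sequence bit score and the second to each domain's bit score.
3. Keep a domain when both values are met. Running hmmscan with `--cut_ga` performs this filtering directly, and `--domtblout` saves the domain table.
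4. Where hits from the same Pfam clan overlap, retain the most significant so that one region is not counted repeatedly.
5. Count the sugar transporter domains, and the genes carrying them, in each strain. Record model coverage so that partial matches remain visible.
6. Inspect apparent gains and losses in the assemblies. A split gene can inflate a count, while a gap or collapsed repeat can reduce it.
7. Archive the program version, library release and commands with the catalogue.

Importing a severe cutoff intended for fold-critical E-values would risk discarding real family members, since such cutoffs describe a different quantity. Some assignments will differ from the old catalogue because both the software and the models have changed. Comparisons among strains should therefore use the replacement catalogue throughout.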